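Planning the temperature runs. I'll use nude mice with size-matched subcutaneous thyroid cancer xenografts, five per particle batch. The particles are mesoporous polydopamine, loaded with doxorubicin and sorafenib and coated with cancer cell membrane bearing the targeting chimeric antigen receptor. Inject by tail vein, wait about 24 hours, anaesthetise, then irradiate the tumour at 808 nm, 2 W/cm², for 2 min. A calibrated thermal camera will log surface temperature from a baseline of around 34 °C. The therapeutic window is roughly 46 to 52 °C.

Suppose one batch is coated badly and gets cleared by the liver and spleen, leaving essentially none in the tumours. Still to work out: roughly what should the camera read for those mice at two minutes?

Polydopamine absorbs strongly at 808 nm and converts the light to heat. Without particles, heating depends on the tissue's own absorbers, mainly haemoglobin with a little from water. Both absorb weakly at this wavelength, and albino nude skin has essentially no melanin. Most of the light scatters through a large volume or back out of the animal.

Could 2 W/cm² still be enough to reach the window unaided? Two minutes delivers 240 J/cm². As a rough estimate, if 5 to 10% is absorbed in the top half centimetre, which takes about 2 J per degree for each square centimetre, the rise would be 6 to 12 °C with no heat loss. Conduction, blood flow and surface cooling should bring that down to roughly 3 to 8 °C. Reaching 46 °C needs a full 12 °C after those losses, so the laser alone is unlikely to get there.

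For the badly coated batch, I expect about 40 °C at two minutes, with a rough range of 37 to 42 °C. That is essentially what a saline-injected mouse would read under the same beam. Particles in the liver and spleen lie outside the irradiated spot and will add nothing appreciable.

The trace should show a modest rise that gradually slows and ends several degrees below the therapeutic window, with no photothermal ablation in those five mice.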